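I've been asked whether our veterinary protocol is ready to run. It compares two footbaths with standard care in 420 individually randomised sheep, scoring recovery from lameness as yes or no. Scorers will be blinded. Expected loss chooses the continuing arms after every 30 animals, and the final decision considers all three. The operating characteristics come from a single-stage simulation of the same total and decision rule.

The obvious worry is wishful scoring of lameness, but blinding deals with that.

What holds my attention is that the observations decide when observing ends. Whenever a quantity is left alone because it looks settled, a fluke can become its permanent value.

For us, ten fortunate sheep could take a footbath out of recruitment while leaving it eligible to win. Ten unfortunate controls could make both baths look useful. Either way, I suspect we'd endorse an ineffective bath more often than the protocol says.

So it isn't ready. Expected-loss dropping can lift familywise error past its target with the total and final rule untouched, probably by locking in those early flukes. I'll rerun the null simulation with dropping, keeping 420 animals, and grow the first stage in steps of 30 until error meets our 5% target. Then I'll check power. Any threshold for stopping early gets tuned afterwards, and I'll confirm the whole design on fresh simulations.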